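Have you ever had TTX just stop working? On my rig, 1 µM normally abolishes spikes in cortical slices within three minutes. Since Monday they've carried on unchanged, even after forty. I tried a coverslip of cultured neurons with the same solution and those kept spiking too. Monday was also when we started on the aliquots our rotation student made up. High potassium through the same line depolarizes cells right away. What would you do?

I'd set Monday's aliquots aside and try TTX from an old batch or another lab. The new ones almost certainly contain little or no active toxin. High potassium shows that the line delivers, and the cultures rule out poor penetration into the slice. If borrowed TTX at 1 µM abolishes spikes in a cell that has just ignored yours, you have your answer in minutes.

The likeliest mistake is in the dilution, such as confusing micromolar with millimolar or aliquoting a working solution as stock. Go through the actual vial, volumes and calculation with the student. One milligram needs about 3.1 mL to make 1 mM, which you then dilute 1:1000. Check also that the new stock is meant to have the same concentration as the old one.

Next, the toxin may never have dissolved. Citrate-free TTX dissolves poorly in plain water and needs mildly acidic buffer, typically citrate at about pH 4.8, whereas the citrate formulation dissolves readily in water. The label will tell you whether you received a different form. The tiny amount of material is also easy to leave on the cap or wall. Degradation is less likely, unless someone used alkali to dissolve it.

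To replace the batch, spin down a fresh vial, add the appropriate solvent directly, mix thoroughly and freeze small aliquots at −20 °C. Test one on a spiking cell before releasing the rest, and keep a few proven aliquots in reserve for future comparisons. In the unlikely event that borrowed TTX also fails, make it up in fresh ACSF and apply it directly to the bath, checking that the events really are action potentials rather than stimulus artifacts.

Treat the suspect tubes and original vial as fully toxic when disposing of them, since the missing TTX may still be in there. Tell anyone who has used this batch since Monday, too, because their miniature recordings could look plausible while including spike-driven events.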